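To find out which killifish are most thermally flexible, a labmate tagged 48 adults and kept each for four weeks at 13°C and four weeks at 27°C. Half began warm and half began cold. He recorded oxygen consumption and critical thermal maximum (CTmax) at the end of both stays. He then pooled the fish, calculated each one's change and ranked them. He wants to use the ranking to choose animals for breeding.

This ranking may partly record which temperature came first. Warm acclimation and testing can leave CTmax about a degree higher, and metabolism lower, after a month in the cold, while prior cold seems to leave warm values alone. Warm-first fish then look less plastic in CTmax and more plastic in metabolism. Pooling equal groups only halves the mean bias.

He should fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging metabolism and including replicated tanks. He should then contrast the orders at each temperature, with confidence intervals. A gap confined to 13°C suggests carryover, in which case the mean temperature effect should come from first-period data.

Next, he should rank fish within order groups, using warm minus cold CTmax and log2(warm/cold) mass-corrected metabolism, and check that his conclusions hold in both.

Future fish should all start cold. That precaution is reasoned but untested, and time effects remain possible, so he should also retest controls kept at constant temperatures.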